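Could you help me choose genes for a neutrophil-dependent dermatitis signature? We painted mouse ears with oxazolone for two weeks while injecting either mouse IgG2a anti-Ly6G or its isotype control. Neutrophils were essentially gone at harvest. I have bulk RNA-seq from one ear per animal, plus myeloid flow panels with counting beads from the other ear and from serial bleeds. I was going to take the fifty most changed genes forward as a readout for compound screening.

Reopen the flow files before ranking genes. This antibody can eliminate neutrophils while raising monocytes in blood and inflamed skin. Incoming monocytes would add their own transcripts and could replace inflammatory ones lost with the neutrophils, corrupting your list in both directions.

1. Within live CD45+ CD11b+ cells, gate monocytes as CD115-positive in blood and Ly6C-high in ear. Gate neutrophils as Ly6C-intermediate, Siglec-F-negative and, in blood, CD115-negative, since treatment masks Ly6G.
2. Use the beads to obtain cells per microliter and per ear. Percentages climb merely because neutrophils have left.
3. Calculate depleted-to-isotype ratios with confidence intervals.
4. If neutrophils stayed low and both monocyte intervals sit tightly around one, build your signature.
5. If monocytes rose, repeat with another regimen, such as rat 1A8 with its own isotype group. It depletes less efficiently, so confirm substantial neutrophil loss in the ear as well as unchanged monocytes.

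After a repeat, keep genes that move the same way under both regimens. Set aside those responding only to the murinized antibody, because either deeper depletion or extra monocytes could explain them.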